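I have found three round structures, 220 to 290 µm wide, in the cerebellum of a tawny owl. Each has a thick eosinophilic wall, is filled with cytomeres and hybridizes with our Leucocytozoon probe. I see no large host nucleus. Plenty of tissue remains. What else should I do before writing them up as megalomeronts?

You could be giving that name to vessels crammed with ordinary meronts, which look similar and bind the same probe. Stain neighboring sections for alpha-smooth muscle actin, checking that normal vessels label. On H&E, seek lining cells, red cells within intact walls, and side branches. Where an actin-positive wall accompanies this anatomy, write "intravascular meront cluster." Reserve "megalomeront" for a single enlarged cell whose giant nucleus appears at another level, and call anything else undetermined. Evidence for these criteria is sparse, so require several features to agree across sections.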